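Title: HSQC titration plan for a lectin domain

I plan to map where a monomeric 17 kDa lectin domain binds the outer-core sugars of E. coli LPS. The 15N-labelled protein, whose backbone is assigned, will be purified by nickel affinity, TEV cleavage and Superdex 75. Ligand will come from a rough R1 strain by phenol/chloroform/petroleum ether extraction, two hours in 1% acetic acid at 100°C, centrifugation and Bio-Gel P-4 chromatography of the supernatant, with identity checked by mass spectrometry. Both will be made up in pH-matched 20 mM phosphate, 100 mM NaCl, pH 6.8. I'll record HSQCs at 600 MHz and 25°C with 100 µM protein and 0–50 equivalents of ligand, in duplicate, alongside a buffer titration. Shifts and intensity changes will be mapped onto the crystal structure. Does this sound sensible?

The main question is whether the outer-core sugars reach the NMR tube intact. An R1 strain supplies a complete core without O-antigen, and phenol/chloroform/petroleum ether extraction suits this relatively hydrophobic LPS, so we start with the right material.

Hot dilute acetic acid then cleaves the labile Kdo linkage to lipid A. The lipid precipitates and the core stays in the supernatant, which is the fraction we keep. We also expect to lose branching Kdo and some labile phosphate substituents, and to convert some reducing-end Kdo into anhydro forms. That would matter for an inner-core binder, but our target is the outer-core glucose and galactose region, whose ordinary glycosidic bonds should survive.

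On P-4, the core, at roughly 1.8 kDa, should separate from free Kdo and salts, while residual LPS aggregates elute in the void. That makes broadening from micelles unlikely, and mass spectrometry will show whether the hexoses remain. Variation at the reducing end should leave the outer epitope much the same.

In the tube, fifty equivalents means 5 mM ligand, or roughly 5 mg per sample, which is feasible. For an illustrative dissociation constant of 1 mM, we would reach roughly 80 percent occupancy, and mapping does not require saturation. The acidic sugar could disturb pH, but the solutions are buffered and matched, while the buffer titration covers dilution. Phosphate would be awkward for a calcium-dependent lectin, but nothing stated suggests a metal requirement. Tag cleavage and gel filtration also make nickel carryover unlikely.

Finally, a 17 kDa monomer should remain readily observable with this small ligand bound. Fast exchange will move peaks, while slower exchange may weaken them, and we are recording both effects. A cluster of affected residues on the structure would identify the likely binding surface, even if some respond indirectly.

I am fairly confident that the risk of losing the epitope or mapping an artefact is low. We should go ahead as planned.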